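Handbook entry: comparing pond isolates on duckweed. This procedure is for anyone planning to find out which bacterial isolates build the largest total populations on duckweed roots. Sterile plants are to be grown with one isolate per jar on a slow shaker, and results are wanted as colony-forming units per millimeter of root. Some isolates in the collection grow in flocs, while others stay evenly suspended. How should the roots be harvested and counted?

Find out what harvesting removes before trusting a count of rinsed roots. On Arabidopsis in shaken liquid, aggregating derivatives of one Bacillus thuringiensis strain can lose most of their biofilm to transfer and washing. Duckweed isolates may or may not do the same, so begin with this check.

1. Grow a floc-forming isolate and an evenly suspended one side by side, in replicate jars. A ranking is distorted when strains lose different shares.
2. Image the roots while they are still submerged, because material can fall away as soon as they are lifted.
3. Move each root into a known volume of fresh medium and rinse gently, with the same time and motion throughout. Pipette in any clumps that drop during lifting, since they were part of the root's load.
4. Image again and measure root length. The paired pictures show how much coating has gone, which can be a lot even with careful handling.
5. Keep the rinse, and sample the jar liquid. The rinse contains both shed biofilm and free cells, and the jar sample lets you separate the two.
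6. Disperse the root and liquid samples, for example by vortexing with glass sand, and inspect them under the microscope. Continue until cells are single, as clumps and chains lower colony counts.
7. Plate dilutions of all three samples and convert to CFU per root, per whole rinse and per microliter of jar liquid.
8. Estimate the volume carried over by weighing spare roots wet and blotted. Calculate shed CFU = rinse CFU − (free CFU per microliter × microliters carried).
9. Calculate share lost = shed CFU ÷ (root CFU + shed CFU), and compare the isolates per millimeter with and without shed cells.
10. Choose the routine. With small or similar losses, use rinsed roots. If the floc former loses a much greater share and adding it back changes the order, first try ranking the collection on root plus shed CFU.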